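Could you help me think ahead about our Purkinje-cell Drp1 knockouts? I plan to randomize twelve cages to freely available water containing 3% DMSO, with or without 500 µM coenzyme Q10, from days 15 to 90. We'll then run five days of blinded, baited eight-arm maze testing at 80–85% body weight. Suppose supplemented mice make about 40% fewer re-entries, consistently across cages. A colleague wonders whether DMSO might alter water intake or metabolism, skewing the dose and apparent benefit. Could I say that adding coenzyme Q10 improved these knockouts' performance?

DMSO at 3% could plausibly affect drinking or metabolism, but both groups receive it for the same period, so its direct effects are shared. To produce a 40% difference, it would have to act very differently when coenzyme Q10 is present, for example if supplemented mice drank much less and escaped some solvent toxicity. Nothing described suggests this, and bottle weights and body weights before food restriction would probably reveal so large a change.

The delivered dose is less certain. Coenzyme Q10 is extremely hydrophobic, and at 500 µM, roughly 0.43 mg/mL, it will be largely suspended in 3% DMSO and may separate out. Poor delivery would tend to shrink a benefit, however, so it cannot readily explain this one. The concentration should be reported as nominal unless measured at the spout.

Purkinje-cell Drp1 loss also impairs coordination, and mice that move more easily may finish sooner and have less time to forget visited arms. That could contribute appreciably to fewer re-entries. It would matter for a claim specifically about working memory, but it would still be better performance.

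So yes, with cages randomized and the effect consistent across them, the result would support saying that adding coenzyme Q10 to the drinking water improved these knockouts' maze performance, reducing re-entries by about 40% relative to the 3% DMSO vehicle. The colleague's concern does not undermine that comparison.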